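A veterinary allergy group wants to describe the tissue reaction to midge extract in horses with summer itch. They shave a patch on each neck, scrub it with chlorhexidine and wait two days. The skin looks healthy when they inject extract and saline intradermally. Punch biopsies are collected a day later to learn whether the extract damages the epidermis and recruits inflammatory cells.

**1. What produces the changes in these sections?**

Each section records the preparation, the needle and whatever was injected. Shaved, scrubbed horse skin can carry microscopic injury for days while appearing healthy. Even at saline sites, expect focal epidermal ulcers with mixed perivascular dermatitis. Lymphocytes predominate, macrophages gather around vessels and under ulcers, and neutrophils vary, sometimes spreading through the deep dermis. Saline sites may also swell slightly.

**2. How should the group design its next round?**

Above all, it should reduce preparation injury by clipping gently before injection and shaving only just before biopsy, leaving inflammation little time to develop. This remedy is untested, and ulcer frequency, healing time and the separate roles of razor and scrub are unknown, so pilot biopsies are needed. All injection sites should be prepared alike, including any local anaesthetic. The group should also sample prepared but uninjected skin and untouched skin, and include horses given only diluent, since a systemic response could raise counts at saline sites.

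**3. How can a change be attributed to the extract?**

Score the epidermis, papillary dermis and reticular dermis separately on coded slides. Because H&E grades may miss differences, stain for calprotectin and average the positive myeloid cells over five random fields per dermal layer. Leave out epidermis and hair sheaths, which also stain. Compare extract and saline within each horse. The reticular dermis may separate them best, although that needs checking for an allergen.

Similar ulceration at uninjected, saline and extract sites points to preparation, and only ulceration beyond that level belongs to the extract. If the controls are ulcerated, equal scores cannot show that the extract spares the epidermis, because its effect may be masked.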